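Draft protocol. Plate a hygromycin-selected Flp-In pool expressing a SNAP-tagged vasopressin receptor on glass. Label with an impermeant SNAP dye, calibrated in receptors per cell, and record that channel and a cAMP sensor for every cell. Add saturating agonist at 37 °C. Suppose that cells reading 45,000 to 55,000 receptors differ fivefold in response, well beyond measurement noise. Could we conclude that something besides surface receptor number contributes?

Comments. This compares supposedly similar cells from a population selected only for resistance. Such reasoning fails when a group average substitutes for individual values. A Flp-In pool can span undetectable to very high expression despite its common integration site, so differences in abundance could be mistaken for differences in signalling.

That error requires an assumed receptor number, however, and here each response comes with the same cell's own count. However broad the pool is, the cells being compared are closely matched. The conclusion is reasonable, though it doesn't identify the other factor. Proceed with the ordinary analysis:

1. Subtract background from both channels.
2. Plot response against receptor count within the stated window.
3. Report the spread among cells with matching counts as variation that surface receptor number doesn't explain.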